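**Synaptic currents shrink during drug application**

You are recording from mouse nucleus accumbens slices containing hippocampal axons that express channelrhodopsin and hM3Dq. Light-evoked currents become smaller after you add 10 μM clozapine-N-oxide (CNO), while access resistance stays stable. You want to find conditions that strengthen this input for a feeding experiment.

Most people would first raise the dose, but the receptor may already be working: on terminals, hM3Dq can depress transmission. Support is slight, comes from a different pathway in rats, and varies between labs, so test your synapse. Record five stable minutes, reuse the same concentration, and calculate 100 × (CNO − baseline)/baseline from the final five minutes. A consistent drop that is absent in channelrhodopsin-only slices indicates receptor-dependent suppression. In that case, do not use the treatment as activation. Consider optogenetic terminal stimulation instead, and validate it separately.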